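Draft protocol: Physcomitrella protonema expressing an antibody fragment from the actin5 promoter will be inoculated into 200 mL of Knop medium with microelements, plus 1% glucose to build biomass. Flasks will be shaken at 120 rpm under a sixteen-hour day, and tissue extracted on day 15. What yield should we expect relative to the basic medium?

Comments: One ingredient is there to make more cells, although the goal is what the cells contain. Such a choice assumes that content per cell holds steady, yet a nutrient can alter physiology as well as supply material. Here that ingredient is glucose, and its effect in lit actin5 cultures is known, though unexplained. Expect perhaps a tenth or less of the product per gram, with no useful extra growth. You could easily conclude that this fragment expresses badly in moss.

Glucose should therefore go. Sugar does induce fast-growing caulonema, as auxin does, but the two move product in opposite directions.

1. Use sugar-free Knop with microelements and 1 g/L MES, pH 5.5.
2. Inoculate at about 100 mg dry weight per litre.
3. Compare three untreated flasks with three given 10 µM 1-naphthaleneacetic acid, an auxin.
4. Sample through day 15, and choose by product per gram multiplied by harvested fresh weight.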